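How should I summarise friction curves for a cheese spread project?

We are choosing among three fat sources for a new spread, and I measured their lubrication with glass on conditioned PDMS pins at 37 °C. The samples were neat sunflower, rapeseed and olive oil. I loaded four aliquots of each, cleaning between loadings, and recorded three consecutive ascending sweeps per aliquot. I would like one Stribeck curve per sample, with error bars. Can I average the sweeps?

A quick answer prompted by the words "cheese spread" would have you keep only the first sweeps, wasting two thirds of your usable readings. That precaution belongs to emulsions. In a finished spread, sliding appears to join fat droplets into a lasting surface film, so later sweeps can give lower friction by an amount that depends on the recipe.

Your samples are neat oils. At 37 °C each is a single Newtonian liquid, with no droplets to merge and no emulsion to break. Go ahead and average as usual.

1. Overlay the raw sweeps for each aliquot as a routine quality check. Look for faults such as an unsteady normal load. Your pins are already conditioned, but any steady drift would point to the surfaces or the temperature.

2. At each speed, average the three friction coefficients for that aliquot: m = (μ₁ + μ₂ + μ₃)/3. This reduces measurement noise.

3. Average the four aliquot means at each speed to obtain M, the value for that oil.

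4. Calculate the standard deviation across aliquots, s = √[Σ(m − M)²/3]. Your sample size is four, because sweeps on the same loading are not independent replicates.

5. Plot M against sliding speed on a logarithmic speed axis, with s as the error bar. State the load, temperature and pin conditioning in the caption.

6. Compare the oils at speeds chosen in advance, using the aliquot means. A one-way analysis of variance at each speed will do, with a correction if you test several speeds.

These curves describe the oils themselves, and the spreads made from them may rank differently. Once you have emulsified them into cheese, build each product's curve from the first sweeps of fresh aliquots and examine the later ones separately. For your present data, use all three.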